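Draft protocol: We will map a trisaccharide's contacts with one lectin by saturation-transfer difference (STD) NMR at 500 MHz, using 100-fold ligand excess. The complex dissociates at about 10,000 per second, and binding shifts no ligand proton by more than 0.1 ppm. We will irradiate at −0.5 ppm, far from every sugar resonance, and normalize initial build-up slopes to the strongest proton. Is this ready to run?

Comments: Accidental saturation of the sugar is the usual fear, but your irradiation frequency is well clear of it.

You are inferring contact from a signal that also requires a visible line, and such two-condition readouts can hide real positives. In STD, a contacting residue can broaden beyond detection, probably through exchange, and hand the top score to another.

That requires a substantial shift relative to the exchange rate. The added width is roughly pΔω²/(πk). With a bound fraction p of at most 0.01, a shift Δω of 314 radians per second and your rate k, it is about 0.03 Hz. Exchange cannot erase these lines, so proceed as drafted.

1. Collect on- and off-resonance spectra at several saturation times.
2. Calculate (I_off − I_on)/I_off for each proton.
3. Fit the initial slopes and set the largest to 100%.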